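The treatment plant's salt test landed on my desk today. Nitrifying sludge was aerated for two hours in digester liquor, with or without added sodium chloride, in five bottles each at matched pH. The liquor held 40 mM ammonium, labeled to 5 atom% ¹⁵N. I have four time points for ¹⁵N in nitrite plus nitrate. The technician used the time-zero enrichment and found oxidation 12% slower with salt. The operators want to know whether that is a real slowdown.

With a mixed community and a gap this modest, I should ask whether the substrate stayed equally labeled. When organic matter releases ammonium quickly relative to the standing pool, the tracer gets diluted, and a treatment that increases the release looks inhibitory. Salt could plausibly do that by breaking cells open.

But the liquor started at 40 mM. To drag the average label fraction down by 12%, steady release would have to add roughly 12 mM of extra ammonium in two hours. That is far beyond what this sludge could supply. Even 0.2 mM would shift the final fraction by just half a percent of its value. I can treat it as constant, and extra bottles with labeled nitrite would not change the decision.

So I will keep the technician's calculation, dividing each bottle's slope of excess product ¹⁵N by the starting excess fraction in ammonium. Then I will compare the two sets of five rates. Provided the difference exceeds its uncertainty, I will tell the operators that this salt dose slows short-term ammonia oxidation by about 12%.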